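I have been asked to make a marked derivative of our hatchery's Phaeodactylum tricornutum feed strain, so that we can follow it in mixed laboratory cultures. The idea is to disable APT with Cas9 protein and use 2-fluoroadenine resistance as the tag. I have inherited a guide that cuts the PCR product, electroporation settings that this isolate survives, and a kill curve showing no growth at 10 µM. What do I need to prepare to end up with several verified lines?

First, I must put 5 µg/ml adenine in the selection plates along with the 10 µM 2-fluoroadenine. It substantially raises the number of knockouts recovered, and unedited cells still fail to grow.

I would never have reached that from the pathway. Cells without APT cannot salvage adenine, they build their own purines, and adenine might plausibly protect the parent from the drug. It even harms wild-type cells at this dose. Those arguments all favour leaving it out, which would cost me mutants. My kill curve is no help either, because it says nothing about how well newly edited cells form colonies. Why adenine helps remains unexplained.

My order of work will be as follows.

1. I will pour half-salinity L1 agar containing 1.53 mg of 2-fluoroadenine and 5 mg of adenine free base per litre, plus a few drug-only and plain plates.
2. I will electroporate one sample with the complete ribonucleoprotein and another with Cas9 alone.
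3. Both will rest without selection for two days, so that leftover APT protein can decline.
4. I will divide each pilot sample equally between the two drug media, using all of it at several densities, apart from a small viability sample on plain agar. The Cas9-only plates containing drug should stay empty.
5. After at least two weeks, I will restreak colonies and genotype both APT alleles.
6. For each medium, I will multiply the colony count by the fraction confirmed as edited and divide by the cells plated.

That last figure matters because the evidence for the gain is thin, and its size in our isolate is unknown. The dose and the rest period are only working values. Our parent stocks will stay on adenine-free medium, and I will not assume that the recipe suits the hatchery's other algae.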